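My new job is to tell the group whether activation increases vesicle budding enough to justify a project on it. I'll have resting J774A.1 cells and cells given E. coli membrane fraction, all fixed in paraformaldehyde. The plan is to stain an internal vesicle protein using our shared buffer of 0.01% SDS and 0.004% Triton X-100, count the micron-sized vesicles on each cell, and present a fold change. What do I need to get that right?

The fold change depends on what is still attached when I image. Our shared buffer takes large vesicles off activated J774A.1 cells even after fixation, leaving pits. I could erase much of the response and then advise dropping a good project.

I'll make a weaker solution from 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton, giving 0.0015% SDS and 0.0006% Triton. The coverslips get 8 minutes in it at room temperature and one careful PBS wash. The 5% bovine serum block, both hour-long antibody incubations and all later washes will contain no detergent. I won't shake the plate or pipette onto the cells, and I'll process resting and activated samples side by side.

Even then, many vesicles will go. The fraction isn't known, so I can't correct for it or assume that it cancels in a ratio. I'll present each group's count as a floor, describe the fold change as a ratio of retained vesicles, and base my recommendation on the gently stained coverslips.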